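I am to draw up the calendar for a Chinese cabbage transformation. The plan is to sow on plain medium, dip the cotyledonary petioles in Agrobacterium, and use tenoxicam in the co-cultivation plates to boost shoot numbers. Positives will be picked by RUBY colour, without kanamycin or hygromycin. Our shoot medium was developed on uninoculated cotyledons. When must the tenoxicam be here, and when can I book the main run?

Selection killing the shoots would be the usual concern, but we are screening by colour.

What I should examine is that my calendar treats the start of a stress as the deadline for protecting against it. If protection depends on the tissue's prior condition, the real deadline falls earlier. Likewise, settings chosen without the stress may need time for revision.

For these petioles, tenoxicam gives no benefit during co-cultivation or shoot induction. It helps when the donor seedlings germinate on it, possibly by quietening immunity in advance. A delivery timed for the dip would forfeit roughly 40% extra shoots, although that figure rests on thin evidence. Infection also suppresses regeneration and pushes the best NAA concentration upward.

So the drug must arrive before I pour the sowing medium. It goes in at 50 µM, and into nothing afterwards. I will first schedule a pilot with inoculated explants from those seedlings, keeping cytokinin fixed across our usual NAA and several higher levels. That needs germination time, three days of co-cultivation and 25–30 days until counting. I will book the main run to follow that count.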